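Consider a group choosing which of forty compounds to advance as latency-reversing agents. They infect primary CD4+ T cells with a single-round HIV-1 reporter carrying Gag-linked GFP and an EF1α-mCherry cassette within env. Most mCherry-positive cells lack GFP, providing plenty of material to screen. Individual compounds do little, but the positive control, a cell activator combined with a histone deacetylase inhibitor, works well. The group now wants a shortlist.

Before ranking anything, change to a reporter whose constitutive cassette follows the second coding exons of tat and rev, with env disabled by a separate deletion. Losing Nef is the price. A cassette within env occupies the tat/rev intron and can sharply reduce both messages despite intact exons. Tat shortage weakens transcription, and Rev shortage restricts export of the RNA encoding Gag-linked GFP. Useful compounds may then appear inert. The positive control offers no reassurance, since such cocktails can largely overcome a lack of Tat.

Next, titrate both reporters and calculate the active fraction as double-positive cells divided by all mherry-positive cells. Higher inocula raise this fraction, so compare the reporters at matching total infection. Then rescreen every compound on cells from a single infected pool.

The evidence covers few constructs, and laboratories disagree. Test the original by supplying Tat and Rev separately in trans and by measuring its tat/rev RNA against the parent vector. Low RNA, weak responses to ordinary stimulation, and rescue by Tat indicate that the first screen was limited by its reporter.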